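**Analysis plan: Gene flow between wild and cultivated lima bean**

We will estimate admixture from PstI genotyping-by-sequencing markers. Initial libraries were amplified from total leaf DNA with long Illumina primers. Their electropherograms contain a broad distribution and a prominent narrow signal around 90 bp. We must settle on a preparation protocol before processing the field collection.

We will identify the template first, since apparent primer dimer can reflect mitochondrial mispriming. Evidence comes only from common bean, so we will process total, nuclear, chloroplast, mitochondrial and lambda DNA alongside water. Signal in water or lambda will implicate reagents.

If only total and mitochondrial DNA produce it, we will lyse organelles in buffer containing 0.5% Triton X-100 and extract nuclei pelleted at 200 g for 10 minutes. PCR will alternate 95°C and 72°C, 20 seconds each, for about 24 cycles to discourage partial annealing. We will judge suppression before size selection.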